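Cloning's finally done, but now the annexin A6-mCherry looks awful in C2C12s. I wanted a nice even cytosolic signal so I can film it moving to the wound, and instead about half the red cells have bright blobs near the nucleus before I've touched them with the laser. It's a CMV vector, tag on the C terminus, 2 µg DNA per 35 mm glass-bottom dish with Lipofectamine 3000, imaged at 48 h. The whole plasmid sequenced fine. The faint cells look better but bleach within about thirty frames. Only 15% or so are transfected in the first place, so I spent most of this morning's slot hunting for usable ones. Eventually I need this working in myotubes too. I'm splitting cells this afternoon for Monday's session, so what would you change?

I'd cut the DNA and image at 24 hours. Since the faint cells look better, overexpression is the likeliest cause, followed by mCherry accumulating in lysosomes, where it stays fluorescent. Annexin A6 can also bind endosomes in stressed cells.

1. Seed today to reach 50 to 60% confluence on Sunday, and transfect then. Crowded C2C12s transfect poorly, so seed two densities. If Sunday is impossible, use the lowest dose below as late as you can.
2. Try 0.25, 0.5 and 1 µg of plasmid, made up to 2 µg with empty vector to lower expression without losing efficiency. Use 4 µL P3000 and about 4 µL Lipofectamine, and change the medium after four to six hours. Transfect an extra dish in suspension as you plate on Sunday, which often improves uptake.
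3. Include a dish of mCherry alone, since blobs there implicate the tag. Add 50 nM LysoTracker Green to a spare annexin dish for 30 minutes. Overlap points to lysosomal accumulation, while blobs without it suggest aggregates.
4. Make the dim cells last by lowering excitation and opening the pinhole to about 2 Airy units, or binning 2 × 2 on a camera. Take three baseline frames, one every two seconds for 30 seconds after wounding, then one every ten seconds.
5. Start Monday with a low-power tile scan and save the positions of evenly labelled cells, so you aren't hunting. Make sure the imaging buffer contains 1 to 2 mM calcium, which recruitment needs.

If blobs persist at low expression, or bleaching still limits you, swap to mEGFP or mNeonGreen. Both are brighter and largely quenched in lysosomes. Keep the tag on the C terminus, which works well for A6.

For myotubes, you can transfect myoblasts and switch to 2% horse serum the next day, once nearly confluent. Longer term, I'd make a doxycycline-inducible lentiviral pool and induce a day before imaging, so protein doesn't build up throughout differentiation.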